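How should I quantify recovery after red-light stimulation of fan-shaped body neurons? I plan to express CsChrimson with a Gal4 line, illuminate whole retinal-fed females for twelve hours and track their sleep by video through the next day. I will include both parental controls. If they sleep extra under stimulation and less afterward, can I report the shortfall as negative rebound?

First check whether cells outside the brain are needed, which parental controls cannot show. With dTrpA1 and at least one driver, suppressing nerve cord expression using tsh-Gal80 removes the later drop in males in constant darkness, while induction remains. Whether this extends to optogenetics or females is unknown.

Run your protocol with and without tsh-Gal80, each with parents, confirming suppression by GFP imaging. Compare changes from time-matched baseline separately for stimulation and recovery. If induction is comparable and the shortfall shrinks, report that Gal80-sensitive cells contribute and drop the rebound label.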